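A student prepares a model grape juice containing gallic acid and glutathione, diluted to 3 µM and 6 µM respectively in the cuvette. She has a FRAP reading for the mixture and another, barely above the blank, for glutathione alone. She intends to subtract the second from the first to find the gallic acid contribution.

**How far off will she be?** Her answer will be roughly double the true value, because thiols inflate phenolic FRAP signals. Some other pairs approach fivefold at this ratio.

**Can she calculate the bias away?** She cannot do so reliably. Assuming that recycling supplies one or two electrons per thiol tends to underestimate it.

**What should she do?** She should add 2.5 moles of mercury(II) acetate per mole of glutathione before the reagent, treating this highly toxic salt as hazardous waste afterward. For an additive total, she should use CUPRAC without mercury.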